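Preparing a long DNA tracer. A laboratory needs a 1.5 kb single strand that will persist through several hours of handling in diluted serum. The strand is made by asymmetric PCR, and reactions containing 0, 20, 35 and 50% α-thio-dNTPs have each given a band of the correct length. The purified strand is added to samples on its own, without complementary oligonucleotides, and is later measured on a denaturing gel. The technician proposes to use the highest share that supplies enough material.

A hasty answer would cap the substitution at 20% and might give up useful protection for no reason. That cap belongs to wireframe origami, where the scaffold must pair with many staples. There, folding deteriorates around 35% and is poor at 50%, although the polymerase still works, and the misfolded particles are easily digested.

This tracer is used without complementary strands and is read under denaturing conditions. It has no designed structure to lose, so the technician's approach is sound. Phosphorothioate linkages generally slow nuclease attack, and the practical limit here is how much full-length strand can be made.

1. Work out the amount needed for all samples, allowing for purification losses and repeats.
2. Substitute all four nucleotides equally, keeping each at 200 µM in total. A 50% mixture contains 100 µM normal dNTP and 100 µM α-thio-dNTP of each.
3. Run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄.
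4. Gel-purify the single strand and measure recovery. Take the highest share that meets the requirement with a manageable number of pooled reactions. At 50%, allow for losing up to about half the normal yield.
5. Incubate equal amounts of this strand and the unmodified one in the same serum lot. Sample at the start and at intervals covering the handling time, stopping digestion and removing protein in the same way each time.
6. Run the samples on a denaturing gel. Divide each background-corrected, full-length band intensity by that of the same preparation at time zero to obtain the fraction remaining.

If enough tracer remains to be measured reliably, adopt that preparation. The serum check is needed because protection is incomplete and sera differ in nuclease activity. Record the percentage as the composition of the reaction mixture, since incorporation has not been measured.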